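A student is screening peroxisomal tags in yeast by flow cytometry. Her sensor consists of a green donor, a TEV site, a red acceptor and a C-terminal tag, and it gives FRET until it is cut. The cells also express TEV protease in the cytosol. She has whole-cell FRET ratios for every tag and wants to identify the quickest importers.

Question 1. Does higher FRET reliably identify faster import?

No. FRET reports whether the sensor is whole, which tracks import only if cutting stops at the membrane. Because peroxisomes admit folded proteins with partners attached, TEV probably comes along and destroys FRET inside. Using live cells does not prevent this, and very different tags may score alike.

Question 2. What should she measure instead?

She should measure where the green donor ends up, since it is stranded outside only when cutting precedes import. Using confocal images at matched protease levels, she locates peroxisomes in the red channel and subtracts background. B is mean peroxisomal green divided by mean cytosolic green. Residual FRET dims the donor, so she should bleach the acceptor after locating the peroxisomes and before measuring green.

Question 3. How does B become an imported fraction?

She weights it by volume, using f = Bv/(Bv + 1 − v). With peroxisomes occupying v ≈ 0.0085 of the cell, B = 20 would mean roughly 15%. She ranks by f. Protease entry remains unproven, but low FRET within peroxisomes before bleaching would support it.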